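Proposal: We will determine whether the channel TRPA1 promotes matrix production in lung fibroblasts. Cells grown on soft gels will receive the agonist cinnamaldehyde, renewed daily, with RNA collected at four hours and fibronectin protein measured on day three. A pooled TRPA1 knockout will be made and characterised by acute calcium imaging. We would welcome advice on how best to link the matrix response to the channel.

Review: The only test of specificity described so far ends long before the phenotype begins. During sustained dosing, a small molecule may engage processes unrelated to the target behind its first signal. Calcium imaging would establish that the immediate response needs TRPA1, but extending that to fibronectin could turn a general effect of cinnamaldehyde into a supposed function of the channel. Showing that calcium regulates fibronectin would not close the gap.

I raise this as something to check, since the precedent concerns another channel and varies by laboratory. Slow responses to Yoda1 frequently disappear when PIEZO1 is removed. Nevertheless, a knockout pool can lose its calcium signal and much of its early transcript response while keeping part of its later protein changes.

Please carry knockout and scrambled-guide fibroblasts through the entire treatment, at several doses, with time-matched vehicles and at least three independent experiments. Confirm that an unrelated stimulus, such as TGF-β, still induces fibronectin. For RNA and protein separately, report the knockout's log fold change divided by the control's, with its uncertainty. Rest the mechanism on strong responses where this fraction is low, and confirm them with siRNA. Budget also for validated null clones, because a residual in a pool cannot be called off-target until functional cells are excluded.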